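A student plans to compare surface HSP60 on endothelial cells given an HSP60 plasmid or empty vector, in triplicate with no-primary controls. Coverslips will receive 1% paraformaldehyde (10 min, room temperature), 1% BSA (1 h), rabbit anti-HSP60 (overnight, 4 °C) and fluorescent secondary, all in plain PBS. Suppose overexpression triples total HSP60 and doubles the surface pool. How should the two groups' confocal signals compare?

I'll follow the HSP60 from synthesis. Most enters the mitochondrial matrix, some remains cytosolic, and a small share reaches the surface. Fixation should hold the surface pool in place, and any fractional loss during washing should be similar in both groups.

The antibodies come next, and I wonder whether they could get inside. Formaldehyde can make some cells leaky, the incubation is long, and a no-primary control would not reveal specific intracellular staining. However, 1% for ten minutes is mild, and there is no detergent or alcohol to extract lipids. To reach the main reservoir, both antibodies must cross the plasma membrane and two mitochondrial membranes, which normally takes deliberate permeabilisation. I would expect occasional damaged cells to stain internally, with most of that reservoir remaining inaccessible.

How much would leakage matter? If the internal signal triples while the surface signal doubles, a 20% internal contribution in controls gives a ratio of 2.2. Approaching threefold would require internal staining to dominate, which should be evident in confocal sections as cytoplasmic fill or a mitochondrial network.

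At the last step, nonspecific background adds to both groups and pulls the ratio towards one, so it needs subtracting, with identical, unsaturated settings.

I expect the HSP60-plasmid group to show roughly twice the background-corrected signal, in a peripheral or patchy surface pattern. The threefold rise in total protein should go largely unseen. A parallel coverslip stained for an abundant intracellular protein under the same conditions would cheaply confirm that antibodies are being excluded.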